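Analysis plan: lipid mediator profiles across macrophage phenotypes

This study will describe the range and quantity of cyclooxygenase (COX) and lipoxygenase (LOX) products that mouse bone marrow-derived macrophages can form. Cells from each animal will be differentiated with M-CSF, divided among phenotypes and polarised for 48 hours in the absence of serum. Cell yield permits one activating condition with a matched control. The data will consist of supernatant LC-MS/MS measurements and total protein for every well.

Stimulation. Cells will receive 1% v/v sterile-filtered Staphylococcus aureus-conditioned medium from a single batch for 3 hours at 37 °C, in PBS supplemented with 1 mM calcium chloride. Vehicle wells of every phenotype will receive 1% uninoculated broth. This stimulus is expected to yield substantially more COX and 5-, 12- and 15-LOX products than conventional A23187 treatment (2.5 µM, 15 minutes). Ionophore's effectiveness in human or peritoneal macrophages does not reliably extend to these cells, so a weak response could be mistaken for low capacity.

Calculation. For each animal, phenotype and product class, induction will equal the stimulated amount per milligram of protein divided by the vehicle amount per milligram. Phenotypes will be compared within animals, with results stratified by sex.

Verification. Support for this default is limited, varies between laboratories and does not separate stimulus from exposure time. The first preparation will therefore be assessed for induction, viability and background in a cell-free stimulus blank. Poor induction or cell loss will prompt titration of dose and duration. Platelet-activating factor lies outside this plan, since neither stimulus is expected to raise it markedly.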